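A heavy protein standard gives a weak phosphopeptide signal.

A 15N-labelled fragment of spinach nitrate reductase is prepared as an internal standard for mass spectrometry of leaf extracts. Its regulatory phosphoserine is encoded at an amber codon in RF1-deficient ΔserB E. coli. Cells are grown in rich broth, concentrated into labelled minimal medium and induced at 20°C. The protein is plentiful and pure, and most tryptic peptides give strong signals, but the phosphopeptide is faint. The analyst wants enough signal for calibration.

This pattern arises when ribosomes pass the amber codon without inserting phosphoserine. With release factor 1 (RF1) absent, near-cognate tRNAs supply ordinary residues and the chain is completed. After dense, cool expression, as much as 90% of the product can be unmodified. Adding more standard leaves its assigned phosphoprotein concentration wrong, and phosphatase inhibitors cannot protect a phosphate that was never there.

Phosphopeptides can also ionise poorly, so confirm the cause before remaking the standard.

1. Run the intact protein on a Phos-tag gel with an unphosphorylated control. Calculate the modified fraction as shifted intensity / (shifted + unshifted intensity).
2. If it is low, identify the residue by mass spectrometry. Serine, 80 Da below phosphoserine, suggests phosphate loss. Another residue, such as glutamine, indicates misreading.
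3. To correct misreading, put about ten fresh cotransformant colonies into 25 mL of buffered, glucose-rich, non-inducing medium. Select gently, for example with 50 µg/mL ampicillin and 14 µg/mL chloramphenicol. Grow overnight at 37°C to an OD600 of 3–8.
4. Add 1 mL to 100 mL of unlabelled Celtone complete in each 500 mL baffled flask. This medium provides the serine the strain requires. Shake at 37°C and 200 rpm, and never concentrate the cells.
5. Induce with 1 mM IPTG at an OD600 of 0.6–0.8. Express at 25, 30 and 37°C, sampling after several hours and the next morning.
6. Purify and repeat step 1. Rank conditions by modified fraction before yield, favouring 37°C if solubility permits.
7. Repeat the best condition in fully labelled complete medium. The litres required equal target phosphoprotein mass / (purified yield per litre × modified fraction × subsequent recovery).
8. Repeat both checks on the final standard.

Expect 10–20% to remain unmodified, and try ion exchange if that matters. This estimate has narrow support, and the roles of density and medium are unresolved, so calibrate with your own measured fraction.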